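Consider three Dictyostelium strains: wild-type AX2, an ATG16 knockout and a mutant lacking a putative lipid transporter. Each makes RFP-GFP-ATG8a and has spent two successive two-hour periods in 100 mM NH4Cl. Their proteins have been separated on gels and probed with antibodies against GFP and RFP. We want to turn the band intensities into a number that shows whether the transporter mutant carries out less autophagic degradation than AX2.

Each reporter molecule, about 70 kDa, contains one GFP. Removing ATG8a leaves RFP-GFP, about 54 kDa. Free GFP requires another cut, which may not happen detectably, so scoring it can make all strains read zero. With the pair intact, background-subtracted anti-GFP signals P (pair) and F (full-length) track cleaved and uncleaved molecules. Hence:

Fraction cleaved = P / (P + F).

Impaired autophagy lowers this fraction. If autophagy-dependent free GFP appears, add it to P. The pattern rests on one construct and treatment, so check that P binds anti-RFP and falls without ATG16.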